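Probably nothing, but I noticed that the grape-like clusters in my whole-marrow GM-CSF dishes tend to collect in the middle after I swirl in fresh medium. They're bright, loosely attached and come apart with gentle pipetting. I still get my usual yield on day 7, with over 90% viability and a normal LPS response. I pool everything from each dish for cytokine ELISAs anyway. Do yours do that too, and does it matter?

That's normal, and it doesn't matter for your ELISAs. Bright, loosely attached, grape-like clusters are typical of developing DCs in GM-CSF cultures. Swirling a round dish sets up a current that carries anything loose towards the centre, just as tea leaves gather in the middle of a cup.

Your yield, viability and LPS response all say the cultures are healthy, and pooling the whole dish removes any effect of where the cells were sitting. I wouldn't change the protocol or run any extra checks.

If you'd like a more even spread, add medium slowly down the wall, then slide the dish gently forwards and backwards and side to side once it's on the incubator shelf. There's no need to break up the clusters during feeding, since repeated pipetting can itself mature DCs and raise your unstimulated baseline. When you remove spent medium, let the cells settle and draw from the edge, so you lose fewer of them.

The one time settling does matter is when you plate the pooled cells for stimulation. Clusters sink quickly, so disperse them gently before counting and remix the tube every few wells to keep your replicates tight. Otherwise, carry on as you are.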